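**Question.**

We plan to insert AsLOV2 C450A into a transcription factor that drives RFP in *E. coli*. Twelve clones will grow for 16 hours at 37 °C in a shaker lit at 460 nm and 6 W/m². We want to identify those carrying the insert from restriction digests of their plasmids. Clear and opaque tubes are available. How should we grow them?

**Model answer.** A nominally disabled sensor faces prolonged stimulation, under which leftover activity can become substantial. Similarly, volunteers told to abandon an aiming strategy probably retain enough to distort measurements of unconscious learning. Indeed, this exposure switches dark-active C450A hybrids off, so clear tubes may yield paler cultures.

To mislead us, though, that activity must influence what is scored. We are scoring DNA fragment lengths, which stay the same whichever shape the protein adopts.

Use ordinary clear tubes with selective medium. Prepare the plasmids, cut on either side of the insertion site, and keep clones whose fragment exceeds the parent's by the insert's length.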